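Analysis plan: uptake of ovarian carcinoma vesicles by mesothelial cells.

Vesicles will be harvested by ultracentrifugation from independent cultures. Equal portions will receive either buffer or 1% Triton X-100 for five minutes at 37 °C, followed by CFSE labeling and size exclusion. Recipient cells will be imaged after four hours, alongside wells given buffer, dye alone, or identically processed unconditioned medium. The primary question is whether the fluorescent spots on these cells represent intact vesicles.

The detergent arm will not be presumed negative. Neither amine labeling nor size separation is specific to vesicles, so this arm may retain nearly full signal despite low dye and medium readings.

Interpretation will depend on particle counts, fluorescence, and electron micrographs of both eluates. Persistent bilayers will be classed as incomplete lysis and prompt a pilot with greater detergent volume and duration. Fluorescent particles lacking bilayers will be classed as probable aggregates and prompt density gradient purification. Neither remedy is validated, and the supporting evidence is limited, so these measurements will be repeated after any change.

Wells will receive equal eluate volumes, and a dilution series will establish sensitivity. The outcome will be fluorescent area above a blank-derived threshold, omitting large autofluorescent debris. We will estimate 100 × (treated − dye-only) / (untreated − dye-only) and its confidence interval across preparations.

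A low estimate will support a detergent-sensitive source. Otherwise, we will report cell-associated CFSE-labeled material without ruling out vesicle uptake. Nonsignificance will not be taken to mean no reduction.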